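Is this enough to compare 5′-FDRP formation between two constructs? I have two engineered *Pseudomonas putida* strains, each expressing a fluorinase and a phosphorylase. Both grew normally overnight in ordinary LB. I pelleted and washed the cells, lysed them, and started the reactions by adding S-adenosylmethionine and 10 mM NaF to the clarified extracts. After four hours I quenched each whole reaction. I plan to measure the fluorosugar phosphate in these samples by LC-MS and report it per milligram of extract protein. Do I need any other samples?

Best answer: You have the right samples, so go ahead.

An additional sample matters when living *P. putida* cells are fed fluoride for a day or two. Under those conditions, 5′-FDRP can end up mostly in the medium despite its charge, and membranes can be damaged even while growth looks normal. Whether it leaks or is exported is unsettled, but discarding the broth can mean discarding most of the product.

Your fluoride went in after lysis. The growing cells had no fluoride supply from which to make 5′-FDRP, so there is no reason to analyze the spent LB or test their membranes. Everything formed in the assay was in the tube you quenched.

Remove the precipitated protein and quantify against standards prepared in a matching quenched extract, with your usual no-fluoride blank. Multiply the concentration by the quenched sample volume, account for any later dilution, and divide by the milligrams of protein added. Compare the constructs using independently prepared extracts. If you want to report a rate, first confirm that formation is linear over the four hours.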